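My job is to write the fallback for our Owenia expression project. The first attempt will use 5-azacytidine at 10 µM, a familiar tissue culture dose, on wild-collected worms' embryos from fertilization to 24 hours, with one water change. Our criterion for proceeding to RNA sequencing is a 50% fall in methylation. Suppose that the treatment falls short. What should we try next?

My instinct is to add more, or reach for something stronger. But "stronger" refers to a ranking made in mammalian cells, and our pass mark comes from there too. Such rankings can be reshuffled in another organism, where toxicity may set in before any useful effect.

For Owenia, escalation leads nowhere. That dose of 5-azacytidine already kills embryos or prevents gastrulation without measurable demethylation, and decitabine, the obvious upgrade, stops the first division. Meanwhile our criterion would reject 50 µM zebularine, which gives patterned, if mostly undersized, larvae and a loss of about 4%. We could abandon a workable project.

Since I can't trust cytidine analogs to behave consistently across species, the fallback should be a side-by-side screen, and really it should come first. I'll list zebularine at 10, 25, 50 and 100 µM, solvent controls, and 5 µM GSK-3484862, which is effective in Nematostella but unproven in annelids. We'll read methylation directly in at least three crosses. I'll replace the 50% rule with the lowest dose giving a reproducible loss while retaining gastrulation and the body plan, and size the main run for that loss.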